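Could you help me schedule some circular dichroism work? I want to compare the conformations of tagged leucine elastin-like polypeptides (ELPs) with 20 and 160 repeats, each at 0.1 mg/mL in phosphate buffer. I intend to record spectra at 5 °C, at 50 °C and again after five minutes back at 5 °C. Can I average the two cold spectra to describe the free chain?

A spectrum combines everything in the beam, including particles, which can scatter light and distort the signal. In PBS, one tagged 20-repeat leucine ELP still contains submicron particles at your concentration after heating and a few minutes at 5 °C. The 160-repeat chain redissolves. Your second cold spectrum might therefore include aggregates even if nothing visibly settles. Not every lab sees this, and your buffer is different, so test it.

Most importantly, run dynamic light scattering at 5 °C before and after an identical heating cycle. Accept a sample as single chains only if its size is under about 10 nm.

If you purify by temperature cycling, check the cold-spin pellet on a gel before discarding it. For short-chain stocks above roughly 0.4 mg/mL, limiting warm time and bath sonicating on ice before that spin is workable. Sonicated material precipitates again on heating, so record the cold spectrum first.

Average the two spectra only if both samples pass the size check and the spectra agree. Otherwise, take the free-chain spectrum from a fresh aliquot that passes.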